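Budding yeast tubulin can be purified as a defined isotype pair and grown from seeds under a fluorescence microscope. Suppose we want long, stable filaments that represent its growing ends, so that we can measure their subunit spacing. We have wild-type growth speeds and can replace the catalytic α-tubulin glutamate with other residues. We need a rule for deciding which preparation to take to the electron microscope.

Each incoming dimer binds a lattice built from its predecessors. A substitution therefore both blocks hydrolysis and repeats a perturbation, which the lattice probably amplifies. In human tubulin, even glutamine (Q) gives fast, curved growth and probably only half the cap's expansion, while asparagine (N) gives slow growth. Mixing them interrupts the repetition and allows an intermediate speed.

At fixed total tubulin, describe speed against Q fraction f by the empirical curve

v(f) = vN + A[1 − exp(−f/f0)],

where vN is the pure N speed, and A and f0 are fitted. Setting v equal to the wild-type speed vWT gives

f* = −f0 ln[1 − (vWT − vN)/A].

For human α1B/βIII, f* is about 0.2, so Q is the minority. That value is not established for yeast. Check that the pure mutants bracket wild type, then sample 5–30% Q densely.

Because f* matches speed by construction, fidelity needs separate evidence. Require straight filaments, uniform EB binding, and wild-type-like nucleation, persistence length and protofilament number. Then measure spacing on undecorated filaments and report it as a mimic's.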